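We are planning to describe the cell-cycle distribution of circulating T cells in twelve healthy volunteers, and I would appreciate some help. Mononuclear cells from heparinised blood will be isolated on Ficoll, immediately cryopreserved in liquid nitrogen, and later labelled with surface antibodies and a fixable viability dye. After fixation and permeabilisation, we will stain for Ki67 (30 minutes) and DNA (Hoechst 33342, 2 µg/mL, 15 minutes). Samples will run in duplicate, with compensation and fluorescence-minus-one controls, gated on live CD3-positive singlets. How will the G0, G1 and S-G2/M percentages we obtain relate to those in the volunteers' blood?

Let's start in the vein, where nearly all healthy T cells are resting, a few percent at most express Ki67, and very few are replicating DNA, because division happens mainly in tissues. On Ficoll, we leave red cells and granulocytes in the pellet. Cycling T cells are larger and, if anything, less dense than resting ones, so they should join them at the interface. Washing costs us cells, but has little reason to change the proportions.

Next we freeze and thaw. Could dividing cells die preferentially and vanish into the washes or the dead-cell gate? Suppose 2% are Ki67-positive, and we recover 60% of those against 80% of the rest. We would read about 1.5%, and G0 would move only from 98% to 98.5%. Changing the overall picture would take several-fold selective loss, which is unlikely with promptly frozen healthy cells. Survivors keep their DNA content and Ki67 during storage, so staining soon after thawing should capture their original state.

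Fixation then holds both in place, and permeabilisation gives the antibody and Hoechst access, with no active dye efflux. At the cytometer, two stuck resting cells could pass as one 4N cell, while a tight lymphocyte gate could discard real blasts. Even one doublet per thousand events could rival the true S-G2/M fraction. However, our singlet gate removes most, especially using Hoechst area against width, and the remainder should be largely Ki67-negative. Generous scatter gates will keep the blasts.

We should therefore obtain percentages that reasonably reflect those in the blood: roughly 97–99% G0 (Ki67-negative, 2N), 1–3% G1 (Ki67-positive, 2N, including some recently divided cells), and around 0.1% or less S-G2/M. That last figure will be the least precise, so we want several hundred thousand T cells per sample.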